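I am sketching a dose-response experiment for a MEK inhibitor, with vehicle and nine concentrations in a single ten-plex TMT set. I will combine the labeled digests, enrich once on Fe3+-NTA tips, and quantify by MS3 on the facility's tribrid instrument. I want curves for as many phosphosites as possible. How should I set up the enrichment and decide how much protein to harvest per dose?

Ordinarily I would borrow the buffer and yield from our label-free runs, but those say nothing reliable about tagged peptides. TMT-labeled phosphopeptides can run through Fe3+-NTA, and they tend to pass through TiO2 too. MS3 cannot rescue what never reaches the instrument. Even smooth curves from a highly specific eluate would not reassure me, since all ten doses are lost together and specificity ignores the waste.

So I need a pilot with my own reagents. I will tag half of a spare digest and mock-tag the rest. Equal portions of each will be loaded in our current buffer and in 0.5% acetic acid, the latter on tips equilibrated with that acid at pH 3.0. That milder load is the first thing to try, and the pilot will tell me whether it helps. I will re-enrich flow-throughs and washes and compare the share of phosphopeptide signal that escaped. Labeled standards spiked before versus after enrichment will give absolute recovery.

I will change buffers if less escapes and specificity stays acceptable, then size the harvest from the labeled recovery.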